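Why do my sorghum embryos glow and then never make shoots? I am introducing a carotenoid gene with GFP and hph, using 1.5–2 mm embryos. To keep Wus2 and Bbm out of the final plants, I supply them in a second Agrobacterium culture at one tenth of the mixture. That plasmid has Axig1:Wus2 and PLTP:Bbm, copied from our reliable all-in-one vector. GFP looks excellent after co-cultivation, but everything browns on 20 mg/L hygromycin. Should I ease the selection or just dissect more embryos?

**Best answer:** Plates like yours arise when cells take up the trait DNA but never get enough of a signal to form embryos. They glow because delivery worked. Most lack Wus2, however, and depend on protein moving in from the few cells that received it.

That makes Axig1 the main suspect. In your all-in-one vector, its weak expression only had to serve the producing cell. Now it must supply the neighbours too. Switch to a plasmid with the strong PLTP promoter on both Wus2 and Bbm, since having it on Bbm alone appears insufficient. Gentler selection invites escapes, and more dissection will probably repeat the failure.

Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and keep your ratio. Infect for five minutes, co-cultivate for seven dark days at 24°C, and rest for seven more. Mature on your present hygromycin dose, root without it, and use PCR to discard escapes and morphogene carriers.

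This diagnosis is not firmly established, so split your next batch between the old and new plasmids to check it.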